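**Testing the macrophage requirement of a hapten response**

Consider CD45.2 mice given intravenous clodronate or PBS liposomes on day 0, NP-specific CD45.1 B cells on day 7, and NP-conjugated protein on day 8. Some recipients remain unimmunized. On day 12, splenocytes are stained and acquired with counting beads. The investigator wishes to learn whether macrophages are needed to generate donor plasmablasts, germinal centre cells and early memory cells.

Cells per spleen can give a misleading answer, because clodronate may leave the whole B cell pool profoundly reduced at day 12. If responders follow a pool that is three times smaller, a twofold defect appears sixfold, and intact subsets appear impaired. Support for this effect is limited and laboratories disagree, so begin by plotting total lymphocytes and B cells, retaining CD138-positive cells with reduced CD19. Report this loss separately.

Where the pool has contracted, make the following the principal readout for each mouse:

Normalized response = 100 × donor subset events ÷ total B cell events.

Substitute host B cells when donors are abundant. Compare log-transformed values, with experiment as a block.

Unimmunized recipients test the denominator. Equal donor frequencies across treatments support it, whereas equal donor counts despite host loss call for absolute numbers. If neither agrees, divide responding counts by each treatment's mean unimmunized donor count.

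A selective requirement is supported when a subset declines both after normalization and as a percentage of donor cells.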